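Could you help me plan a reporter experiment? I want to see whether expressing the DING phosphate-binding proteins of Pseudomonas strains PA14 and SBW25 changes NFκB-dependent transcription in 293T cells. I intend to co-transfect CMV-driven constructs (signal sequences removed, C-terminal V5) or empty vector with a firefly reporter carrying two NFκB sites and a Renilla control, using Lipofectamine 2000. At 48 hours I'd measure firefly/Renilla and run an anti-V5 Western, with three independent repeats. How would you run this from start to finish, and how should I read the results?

Cells receiving DING constructs differ from empty-vector controls in also making abundant foreign protein, which might activate NFκB through stress. A large effect is unlikely: removing the signal sequences avoids loading the endoplasmic reticulum, and 293T cells respond poorly to endotoxin. Phosphate sequestration should also be minor, with roughly micromolar protein facing a replenished millimolar pool. An unrelated V5-tagged protein controls for the remaining burden.

Renilla cancels transfection differences only if DING leaves its promoter alone. Halving Renilla would mimic twofold activation, while CMV-Renilla, which contains NFκB sites, could cancel a real effect. TK-Renilla and inspection of both raw signals address this.

The design is workable. Transfect 24-well cultures at about 70–80% confluence with 300 ng expression or control plasmid, 100 ng reporter, 10 ng TK-Renilla and 1–1.5 µl Lipofectamine. Add TNFα at 10 ng/ml to half the wells at 42 hours, since low basal activity makes inhibition harder to see. At 48 hours, lyse, read both luciferases and blot for V5, expecting roughly 40 kDa. Normalize to empty vector within each repeat. A consistent firefly change with stable Renilla, absent with the control protein, supports altered NFκB-dependent transcription, especially if mutating the κB sites abolishes it. A negative result is informative when DING is expressed and TNFα induction works.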